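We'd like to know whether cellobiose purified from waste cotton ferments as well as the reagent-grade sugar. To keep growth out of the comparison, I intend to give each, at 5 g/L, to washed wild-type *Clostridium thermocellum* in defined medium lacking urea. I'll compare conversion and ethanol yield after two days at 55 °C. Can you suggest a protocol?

Use sulfur limitation, which stops growth but permits fermentation, though I can't cite a head-to-head test. With ordinary cellobiose, your nitrogen-free setup stalls around half conversion after a day, which could mask differences between sugars.

Leave urea in, drop sodium sulfate, and cut cysteine tenfold to 0.01 g/L. Allow roughly one doubling, and confirm that OD plateaus with the cotton sugar too, since it might carry sulfur. Base rates and yields on moles of cellobiose consumed minus half the moles of glucose released. Activity still declines quickly at 55 °C, so compare the sugars interval by interval.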